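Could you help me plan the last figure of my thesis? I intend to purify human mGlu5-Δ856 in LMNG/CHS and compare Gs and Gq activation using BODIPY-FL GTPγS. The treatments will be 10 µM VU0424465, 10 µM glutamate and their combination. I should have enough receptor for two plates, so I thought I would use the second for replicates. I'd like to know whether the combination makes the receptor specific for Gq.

Use the second plate to repeat the comparison in lipid. In LMNG/CHS, your construct activates both G proteins with VU0424465, and adding glutamate strengthens Gq activation while eliminating Gs activation. That looks like the specificity you are after, but the combination does activate Gs in bicelles. Another detergent plate would make the wrong conclusion look more convincing.

1. Divide a single purification in two. Leave half in LMNG/CHS and put half into 12% bicelles of DMPC:CHAPSO at 2.8:1. This is the step that restores Gs activation, and sharing a batch keeps preparation differences out of the comparison.

2. On each plate, test Gs and Gq separately with vehicle, glutamate, VU0424465 and the combination. Keep each ligand at 10 µM, match the solvent, and fit your replicates within the plates.

3. Include bicelle wells containing everything except receptor, so that you can recognize fluorescence changes that don't require it.

4. Use 20 nM receptor, 100 nM heterotrimer and 100 nM BODIPY-FL GTPγS. Record for 10 minutes at 15 °C.

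5. Measure each response against the vehicle control for the same G protein and environment. With the combination, expect a Gs response in bicelles, along with more Gq activation than in detergent.

6. Within the bicelle data, calculate Gs:Gq for the combination and for VU0424465 alone. The recovered signal rules out complete exclusion, but it doesn't settle whether there is a partial preference. A reliably lower ratio for the combination would support a shift toward Gq.

Keep the legend about the purified, truncated receptor, since the pair's behavior in cells or on full-length mGlu5 remains open. Show the two environments side by side, describe Gs activation by the pair as undetected in LMNG/CHS, and base your statement about preference on the bicelle ratios.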